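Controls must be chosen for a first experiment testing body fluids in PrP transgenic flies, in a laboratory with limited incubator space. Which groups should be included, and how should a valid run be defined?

I would run five control groups alongside the test samples, and save space by testing one fluid type and fewer specimens rather than cutting replication.

1. PrP flies fed the same fluid from known negative animals are the essential comparison, since fluids can affect flies by themselves. Use two or three donors from an unexposed population, matching species, anticoagulant, dilution and storage.
2. PrP flies fed known positive brain, typically 1% homogenate, show that the system works.
3. PrP flies fed normal brain at the same concentration provide the baseline for that group.
4. Flies lacking PrP, with the same driver and background, fed the positive brain and each test and control fluid reveal residual inoculum and toxicity unrelated to PrP.
5. PrP flies fed a known positive fluid show whether the assay is sensitive enough. For blood or plasma, this must come from an infected animal, because infected blood can impair climbing and survival without producing the head seeding that brain does. For other fluids, if you have none, spike negative fluid with dilute positive brain, accepting that this is an imperfect substitute.

Use three independently exposed vials of 15 to 20 flies of one sex per group or donor, and treat the vial as the replicate. Expose larvae, move adults to clean food, keep them at 25°C, score climbing weekly, record deaths three times weekly and collect heads at about day 40. Code the vials, rotate shelf positions and handle negatives first. If space is still short, drop normal brain and rely on seeding for the brain control. Untreated flies and full titrations can wait.

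Write down the validity criteria beforehand. I would require that:

1. PrP expression is confirmed in siblings before exposure.
2. At least two of three vials fed positive brain show seeding, while all negative controls and flies lacking PrP show none.
3. The RT-QuIC plate controls pass.
4. Enough flies survive for testing, say ten per vial.
5. In a blood or plasma run, the positive fluid causes significantly faster climbing decline than negative fluid, in PrP flies only.

Call blood samples by that same climbing comparison, supported by survival, even if heads do not seed. No cutoff is validated, so confirm positives in donor material. For other fluids, record both climbing and seeding and see which separates your controls. If brain works but the positive fluid fails, seeding positives can stand, but negatives are uninformative. Freeze a few flies just after eclosion too, because a signal that rises with age is good evidence of replication rather than carryover.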